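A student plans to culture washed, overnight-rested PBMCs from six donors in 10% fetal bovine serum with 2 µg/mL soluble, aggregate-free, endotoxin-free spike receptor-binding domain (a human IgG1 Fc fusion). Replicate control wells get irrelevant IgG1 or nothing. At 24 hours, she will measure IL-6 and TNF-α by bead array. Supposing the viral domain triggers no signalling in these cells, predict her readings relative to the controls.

Activating Fcγ receptors signal when clustered by many Fc regions held together, as in immune complexes, aggregates or coated surfaces. A soluble Fc fusion carries one Fc unit, just as IgG does. Could the tag still crosslink receptors here? The protein is aggregate-free, washing has removed donor anti-spike antibodies that could assemble it into complexes, and the large excess of serum protein limits its adsorption to plastic. Simple receptor occupancy is shared by the IgG1 control. With no endotoxin or signalling from the viral domain, IL-6 and TNF-α should stay at background, matching both the IgG1 and untreated wells. Baselines will vary among donors, with no consistent rise from the fusion protein.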